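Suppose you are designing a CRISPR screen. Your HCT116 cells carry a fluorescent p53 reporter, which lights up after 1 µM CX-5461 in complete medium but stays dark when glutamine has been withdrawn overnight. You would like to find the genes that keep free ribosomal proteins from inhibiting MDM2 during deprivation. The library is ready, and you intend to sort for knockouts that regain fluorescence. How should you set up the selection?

Your selection assumes that the drug has freed those proteins, so test that first. Deprived cells keep synthesising uL5 and uL18, yet 1 µM may not even reduce their pre-rRNA. You could spend the library hunting a block that does not exist. Pilot eight-hour treatments from 1 to 10 µM in glutamine-free medium, comparing pre-rRNA by RT-qPCR and p53 by blot with glutamine-free vehicle. The top dose can recover both effects. If it does, redesign the screen around drug sensitivity. Your original question becomes justified if pre-rRNA goes down while p53 remains unmoved.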